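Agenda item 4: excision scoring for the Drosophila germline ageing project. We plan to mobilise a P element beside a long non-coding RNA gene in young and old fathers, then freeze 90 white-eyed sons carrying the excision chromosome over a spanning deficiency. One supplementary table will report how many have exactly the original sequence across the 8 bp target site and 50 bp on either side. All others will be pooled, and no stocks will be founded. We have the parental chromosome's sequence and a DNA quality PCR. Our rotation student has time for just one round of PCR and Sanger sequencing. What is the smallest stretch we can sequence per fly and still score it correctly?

Your definition covers 50 + 8 + 50 bases, so 108 bp must be read in any fly counted as exact. Band size cannot substitute, because a footprint of a few bases or a substitution would look normal on a gel. The reference should contain one copy of the target site, since insertion duplicated it.

The amplicon must be somewhat longer than the scored window. Sanger reads are usually poor for the first 30 to 50 bases after the primer, and bases under a primer report the oligo's sequence. Allowing a 20-base primer and about 60 bases of run-in on the sequencing side, then 20 spare bases and a primer on the other, gives roughly 230 bp, comfortably within one read.

Imprecise excisions can delete kilobases, which might seem to demand a longer product. However, a deletion extending from the insertion site through a primer site has already altered your window. A retained piece of P element gives a larger band or none, and belongs in the same pool. The spanning deficiency leaves no intact homologue to amplify and masquerade as a precise event, while your quality PCR separates these failures from bad DNA.

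A short read would miss a separate change farther away, but that fly would still meet your definition, and no stock depends on it. Likewise, repair from the father's homologue need not be distinguished from other routes, because you are reporting sequence identity.

Sequence the 108 bp window from one amplicon of about 230 bp, reading once from the primer set 60 bases back. Count a fly as exact when a clean read matches the insertion-free parental sequence throughout. Pool the rest, including flies with no band whose DNA passes your quality PCR. I am confident that this is sufficient for your table.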